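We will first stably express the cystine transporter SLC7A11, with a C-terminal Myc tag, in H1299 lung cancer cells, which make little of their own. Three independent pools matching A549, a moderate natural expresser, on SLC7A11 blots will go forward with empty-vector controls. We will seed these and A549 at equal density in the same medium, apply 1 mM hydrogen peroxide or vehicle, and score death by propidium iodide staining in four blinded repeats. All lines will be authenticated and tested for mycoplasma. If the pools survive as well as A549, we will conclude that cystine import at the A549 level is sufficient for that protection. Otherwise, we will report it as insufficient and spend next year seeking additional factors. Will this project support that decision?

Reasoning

Hydrogen peroxide is consumed by the cells it attacks and by any pyruvate in the medium, so the effective dose depends on the culture. Equal density and shared medium deal with most of that, and faster clearance by one line is part of the protection being tested. Independent pools and empty-vector controls similarly cover integration and selection effects.

A549 lacks functional KEAP1, so NRF2 raises its glutathione synthesis and NADPH supply along with SLC7A11. That could let it outlive the pools, but it would not mislead us, since those are exactly the additional factors we would go looking for.

The construct is more troubling, because our conclusion concerns import while our matching concerns a band. SLC7A11 must pair with SLC3A2, reach the surface and exchange internal glutamate for cystine. The Myc tag could disturb trafficking, and H1299 may supply different amounts of partner or glutamate. A lysate blot counts idle protein too, so matched pools could import too little. If the antibody recognises the C terminus, the tag could also weaken detection, leading us to select pools that actually express too much.

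An overshoot would not be harmless. Reducing imported cystine consumes NADPH, which peroxide removal also needs. At 1 mM peroxide, excessive import can exhaust that supply and kill cells through disulfide accumulation. Poor survival could therefore mean too little import, too much, or the right amount without some other factor. Only the last justifies next year's search, and all three pools could share the same mismatch, however carefully we blind the repeats.

As written, the project will not safely support the decision. We are confident about that gap, although the pools may turn out to be well matched. Before the peroxide challenge, we should measure initial, erastin-sensitive uptake of radiolabelled cystine and take forward pools that match A549 on that rate. With transport matched, the survival comparison against A549 and the empty-vector controls becomes a sound basis for committing the year.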